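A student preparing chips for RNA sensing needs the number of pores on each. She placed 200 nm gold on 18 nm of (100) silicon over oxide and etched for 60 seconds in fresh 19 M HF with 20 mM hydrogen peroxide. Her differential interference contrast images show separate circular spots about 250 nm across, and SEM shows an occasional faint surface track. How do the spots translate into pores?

The natural first move is to count one round pore per spot, and here that is right. HF passes through an opening and dissolves oxide equally in all directions. An opening of length L and width w therefore leaves an undercut roughly L + 2r by w + 2r, where r is the distance etched. Long slits arise when plentiful peroxide, around 150 mM, sustains sideways particle motion. Her bath held 20 mM, and her undercuts are circular. Occasional surface tracks are normal, so she can take pore count as equal to undercut count.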